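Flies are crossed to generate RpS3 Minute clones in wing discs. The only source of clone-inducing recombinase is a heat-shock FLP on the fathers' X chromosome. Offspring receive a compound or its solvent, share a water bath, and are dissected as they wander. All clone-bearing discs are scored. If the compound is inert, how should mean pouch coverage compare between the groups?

Model answer: The groups consist of whichever larvae turn up, which can be risky. When a population contains kinds with different values, unequal representation can create an apparent treatment effect. Minute clones offer such kinds: they cover less of the pouch in males, with no detectable sex difference in border apoptosis. A female-rich sample can therefore imitate rescue.

That requires the scored sex ratio to vary, and here it cannot. Fathers pass their X to daughters, so every disc with clones is female.

Expect equal mean coverage, within ordinary sampling error. Collect the larvae as planned, divide clone area by pouch area in each clone-bearing disc, and compare the groups directly. The cross already makes this a comparison within one sex.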